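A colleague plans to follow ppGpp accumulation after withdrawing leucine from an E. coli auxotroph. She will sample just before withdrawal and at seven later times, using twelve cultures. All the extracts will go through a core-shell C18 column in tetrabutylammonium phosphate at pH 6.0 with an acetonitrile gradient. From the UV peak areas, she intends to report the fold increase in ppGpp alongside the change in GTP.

Each area comes from a peak that must stand clear of everything else in the extract. In this separation, unstarved E. coli usually gives no visible ppGpp, and the induced peak is poorly resolved, often over an elevated baseline. Her fold increase would lack a denominator.

The main revision is therefore a second run on a strong anion-exchange column (5 µm, 4.6 × 150 mm). She should harvest about 5 OD600 units to see the starting level, and elute isocratically with 0.36 M NH4H2PO4, pH 3.4, containing 2.5% acetonitrile, at 1.5 mL/min and 26 °C, reading at 252 nm.

Her queue also exceeds the 30–50 runs after which ppGpp splits on one core-shell C18 type, and possibly others. A new column is unnecessary for that, because routine washing with 50 mM EDTA at pH 8.0 restores the shape. She should check the column's pH limit and bracket each wash with mostly water to prevent precipitation.

Even a restored peak will not support her ratio. I would approve the plan with GTP taken from washed C18 and ppGpp from anion exchange.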